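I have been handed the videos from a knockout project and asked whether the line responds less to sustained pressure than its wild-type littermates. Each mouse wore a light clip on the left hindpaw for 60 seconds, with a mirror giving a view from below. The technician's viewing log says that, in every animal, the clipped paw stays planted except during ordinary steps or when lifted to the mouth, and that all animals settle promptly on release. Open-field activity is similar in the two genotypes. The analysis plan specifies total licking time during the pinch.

My first question is whether a low licking score could mean anything other than a weaker response. It can when mice shake the clipped paw hard, because shaking probably takes up time they would have spent licking. A sensitized animal can then look protected, and I would need shaking time and licking after removal to tell which it was.

Here the log says that the paw stays planted unless the mouse is stepping or bringing it to the mouth. There is no shaking to compete with licking, and no lingering response after release. I will use licking time as planned.

1. I will have a colleague code the filenames so that I cannot tell the genotypes apart.
2. I will define licking as visible mouth or tongue contact with the clipped paw, leaving out face washing and body grooming.
3. I will settle exclusions before scoring, such as a clip that slips off or a paw that is hidden from view.
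4. Starting when the clip closes, I will mark the beginning and end of each licking episode for 60 seconds. Individual licks are too fast to count reliably.
5. I will sum those durations for each mouse and keep the bout count as a supporting measure.
6. I will ask a second blinded scorer to repeat a subset so that we can check agreement.
7. I will plot every animal and estimate the genotype difference with a confidence interval, accounting for litter and sex as the design requires.

If the knockouts lick less, I will report a reduced response to sustained pinch, since nothing has replaced the licking and the open-field data argue against a movement problem. If the groups look alike, I will state how large a difference the interval still allows. Either conclusion will apply to this stimulus only.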